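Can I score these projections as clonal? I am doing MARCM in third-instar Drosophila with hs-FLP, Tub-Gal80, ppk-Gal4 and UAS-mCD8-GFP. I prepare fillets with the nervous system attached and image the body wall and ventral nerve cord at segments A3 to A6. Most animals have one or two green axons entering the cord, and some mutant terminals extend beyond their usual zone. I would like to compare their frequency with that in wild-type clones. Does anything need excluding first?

**Best answer:** You can score them in the standard way. A routine exclusion is needed in larval eye-brain MARCM with GMR-Gal4, where Bolwig's nerve shows GFP despite Tub-Gal80 and resembles an overshooting retinal axon. That nerve travels through the optic stalk and ends in the brain lobe. You are imaging ppk-labeled sensory axons in the abdominal nerve cord, which it never reaches. Removing one projection per sample would simply throw away real data.

Proceed as follows:

1. Raise mutant and wild-type FRT crosses together, with the same heat shock, and dissect them at the same stage. Include the customary unshocked animals to check background labeling.
2. Code the slides so that you cannot tell the genotype while scoring.
3. Locate each green cell body in the body wall. Record its segment and identify the neuron from its position and dendritic arbor.
4. Follow its axon into the cord and collect a stack containing the entire terminal. Use consistent settings and a landmark stain such as Fasciclin II.
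5. Define overextension relative to those landmarks before scoring. Do this separately for each neuron type, since their normal terminal branches differ.
6. Mark each terminal as normal or overextended. Omit torn or incompletely imaged examples by the same criteria in both groups.
7. Divide overextended terminals by all scored terminals for each genotype and neuron type. Report the numbers of both neurons and larvae, and account for neurons sharing an animal in your statistics.

If mutant clones overextend more often than matched controls, the ordinary interpretation applies: the mutant chromosome arm affects targeting. A rescue construct or an independent allele will then help tie the defect to your gene.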